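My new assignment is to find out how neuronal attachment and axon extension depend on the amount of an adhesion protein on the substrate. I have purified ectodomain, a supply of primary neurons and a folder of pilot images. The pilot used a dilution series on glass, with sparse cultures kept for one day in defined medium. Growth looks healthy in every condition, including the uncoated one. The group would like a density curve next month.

That healthy uncoated condition bothers me. If my zero already supports axons, a flat curve says little about the protein. The cells are probably laying down their own substrate, even in so brief and sparse a culture.

My priority is therefore a true zero, which means glass passivated with polyethylene glycol (PEG). I will use it between 5 nm gold dots in hexagonal arrays, with spacings from 30 to 140 nm confirmed by electron microscopy. With one molecule per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm².

Nickel-loaded thiol-nitrilotriacetic acid on the gold will orient the ectodomain through a membrane-proximal His tag. I will incubate at 1 µg/mL in PBS overnight at 4°C, give five 15-minute washes, plate, and score attachment and length independently.

Not every lab finds this masking, so I will check ours by comparing bare glass with PEG alone, alongside laminin as a positive control. If PEG collects cells, or staining and axons cross the pattern boundary, I must fix the surface first.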